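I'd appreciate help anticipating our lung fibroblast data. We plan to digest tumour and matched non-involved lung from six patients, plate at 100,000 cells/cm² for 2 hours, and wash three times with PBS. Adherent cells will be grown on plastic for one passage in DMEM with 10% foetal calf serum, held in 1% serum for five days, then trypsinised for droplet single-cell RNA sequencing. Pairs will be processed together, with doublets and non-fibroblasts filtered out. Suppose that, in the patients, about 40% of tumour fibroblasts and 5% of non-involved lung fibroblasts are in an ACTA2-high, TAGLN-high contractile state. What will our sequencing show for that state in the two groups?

The detail that stands out is the passage on plastic in 10% serum. Lung has a stiffness of roughly a few kilopascals, whereas plastic is in the gigapascal range. That stiffness, together with serum factors such as TGF-β and lysophosphatidic acid, drives ACTA2 and TAGLN expression in ordinary fibroblasts within days.

Could five days in 1% serum restore the original states? It will reduce proliferation, but the cells remain on plastic, and the contractile programme tends to persist. Processing pairs together does not protect the contrast either, because the non-involved cells have much more room to increase.

I would expect the contractile state to be common in both groups, quite possibly the majority, with the 40% versus 5% difference greatly narrowed or lost. Some tumour-associated difference may survive, but the exact percentages are unpredictable, and similarity would not mean that the tissues were alike.

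To estimate the frequencies in patients, sequence freshly isolated cells or nuclei, and stain matched sections for ACTA2 and TAGLN, with markers that exclude smooth muscle and pericytes.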